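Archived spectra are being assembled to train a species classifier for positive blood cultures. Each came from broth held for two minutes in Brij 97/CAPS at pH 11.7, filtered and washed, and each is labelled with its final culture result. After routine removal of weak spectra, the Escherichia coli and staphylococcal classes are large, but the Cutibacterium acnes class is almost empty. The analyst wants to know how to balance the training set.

Direct spectra come from whatever remains on the membrane after the buffer has destroyed the blood cells. Some bacteria reportedly lyse as well and drain away. This can eliminate C. acnes and often affects Neisseria meningitidis, so wall type is an unreliable guide. Restoring or oversampling the weak spectra could teach the classifier to call background noise C. acnes.

Before rebalancing, take these steps.

1. Tabulate rejected spectra by final species, and confirm that colonies of those species identify.
2. For each intended class, expose equal portions of a blood-free suspension to buffer or saline for two minutes, then filter. Include E. coli as a control.
3. Compare spectra and divide the retained cell count after buffer by that after saline. Use microscopy, because intact dead cells also give spectra.
4. Where only the buffer portion fails, exclude that species from the classifier's stated scope and rely on untreated subculture until a gentler preparation is validated. Harsher extraction cannot retrieve lost cells.

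The mechanism is poorly documented and not every laboratory sees these losses, so let your own comparison decide.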